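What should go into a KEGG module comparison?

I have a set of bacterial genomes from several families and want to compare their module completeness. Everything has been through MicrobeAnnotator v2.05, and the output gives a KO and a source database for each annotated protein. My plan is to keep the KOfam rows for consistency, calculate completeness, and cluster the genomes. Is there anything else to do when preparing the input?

Yes. Above all, get rid of the KOs whose profiles have no bit score threshold. Your filter leaves them in, because they are KOfam rows. For those profiles, v2.05 treats any hit as an annotation without regard to score or e-value. A module that needs just one such KO can then show up as 100% complete in family after family that lacks the function.

Work in this order:

1. Look at the threshold column of ko_list from the KOfam release you actually ran, and note every entry without a number.

2. Filter those KOs out of each genome. People whose annotator already skips or rescores them can omit this, but you can't.

3. If you care about some of them, rescore them. A hit goes back in only if it matches or beats the weakest score among the sequences used to make the profile. The stray-KO option in anvi'o does this. Don't just impose an e-value cutoff, which may pass distant relatives with other activities. Without rescoring, call the modules that depend on them "unassessed" and leave them out of the clustering.

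4. Wherever a profile does have a threshold, keep the hits that meet it.

5. Give unannotated proteins a second chance, or poorly studied families will look artificially incomplete. You need the raw hits, so you may have to redo the search. A hit qualifies at e-value ≤ 1e-5 and bit score ≥ threshold/2. When all of a protein's qualifying hits point to the same KO, take it. When two KOs qualify, take neither. If you use anvi'o for this, set the fraction to 0.5 yourself.

6. Rebuild the completeness table using one accepted hit per protein, the one with the lowest e-value.

Then put the old and new tables side by side, and follow up any short module that is oddly widespread. Step 5 is a heuristic whose cutoffs aren't known to be the best, and it can pick up enzymes with a similar substrate. If a conclusion hangs on one gene, align it to references, confirm its conserved domains, and see whether other pathway genes lie nearby.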